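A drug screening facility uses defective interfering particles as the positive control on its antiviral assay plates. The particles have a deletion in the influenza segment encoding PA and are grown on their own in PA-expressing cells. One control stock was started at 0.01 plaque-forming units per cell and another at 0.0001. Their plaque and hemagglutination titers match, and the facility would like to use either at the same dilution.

Question 1: Do matching titers justify that?

No. With PA supplied by the cells, particles lacking the interfering segment should register in both assays.

Question 2: Which stock is more doubtful?

The 0.0001 stock is. Single-particle infections probably propagate particles missing the segment, which co-infection would replace. Suppression could be over tenfold weaker, though this needs confirming for PA.

Question 3: What should the facility measure?

It should divide junction-specific RT-qPCR copies by the mean for segments 5 and 8, then qualify each stock by interference in non-complementing cells challenged at multiplicity 0.01.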